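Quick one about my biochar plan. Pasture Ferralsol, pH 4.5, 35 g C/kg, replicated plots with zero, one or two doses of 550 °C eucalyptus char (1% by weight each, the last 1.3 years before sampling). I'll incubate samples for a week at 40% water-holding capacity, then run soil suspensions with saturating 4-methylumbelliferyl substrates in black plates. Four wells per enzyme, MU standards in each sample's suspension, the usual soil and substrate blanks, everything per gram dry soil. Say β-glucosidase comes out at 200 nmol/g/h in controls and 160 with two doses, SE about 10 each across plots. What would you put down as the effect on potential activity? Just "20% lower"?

The main thing with char is that it can sorb MU and quench its fluorescence, which would look like lower activity. But your standards sit in each sample's own suspension, so they suffer essentially the same loss and the calibration corrects for it. Char can bind substrate too, but at saturation a modest loss barely changes the rate. Dilution of the soil by two 1% doses accounts for about 2% at most, far short of your difference.

The drop is 40 nmol/g/h, with a standard error of about 14 from combining the two errors. That gives a rough 95% interval of 12–68 nmol/g/h, somewhat wider if you have only a few plots. The ratio is 0.80, with a standard error of about 0.06.

So yes, I'd write that potential β-glucosidase activity was 20% lower with two doses than in controls (160 ± 10 versus 200 ± 10 nmol/g dry soil/h, mean ± SE), with an approximate 95% interval of 7–33% lower.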